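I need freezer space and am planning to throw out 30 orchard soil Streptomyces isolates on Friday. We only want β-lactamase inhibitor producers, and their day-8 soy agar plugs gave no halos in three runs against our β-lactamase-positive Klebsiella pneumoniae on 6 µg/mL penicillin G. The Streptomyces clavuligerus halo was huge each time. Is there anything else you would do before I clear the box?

Keep them until you have tried more penicillin. That huge halo demonstrates sensitivity only to strong producers. Weak ones can go unseen at 6 µg/mL, probably because the remaining enzyme activity handles so little drug.

Replate at 0, 6 and 60 µg/mL, adding 0, 10 or 100 µL of 60 mg/mL stock per 100 mL of agar. Sixty is provisional, so titrate downward if the lawn thins, and check that sterile plugs leave no halo. Save anything with penicillin-dependent halos, even at 60 alone. Halos without penicillin indicate antibiotics, which may mask inhibitors.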